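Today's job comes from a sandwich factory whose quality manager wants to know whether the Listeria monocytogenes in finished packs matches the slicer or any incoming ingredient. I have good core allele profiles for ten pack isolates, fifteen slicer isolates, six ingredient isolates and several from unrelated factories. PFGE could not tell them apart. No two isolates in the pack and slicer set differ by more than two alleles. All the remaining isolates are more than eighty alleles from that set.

A shared PFGE pattern across several businesses makes me pause, because one lineage can occupy unconnected premises. That causes trouble when an outside isolate is only a few alleles away, within the spread of the true group. It can then pass the cutoff and join a UPGMA cluster earlier than a more divergent member does. With numbers like those, I'd define the group as a clade on a rooted neighbor-joining tree.

These numbers are two inside and more than eighty outside. Nothing is competing for a place at the edge of the group, and UPGMA's equal-rate assumption has no close decision to spoil. I'll use the standard workflow.

First I'll match the sample labels to the swabbing log and make sure that all profiles came from the same scheme and settings. Then I'll calculate distances from the summary calls, which combine assembly-based and assembly-free results, skipping missing loci pair by pair.

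I'll cluster by UPGMA and draw the usual line at seven alleles. The packs and slicer will fall on one side of it, apart from the ingredients and other factories. Moving the line by several alleles would give the same answer, which is worth telling the manager.

As always, I'll confirm the grouping with whole-genome MLST before signing, opening the reads only if there is a discrepancy. Then I'll check the production records to see whether the positive packs passed through that slicer.

My write-up will include the dendrogram and both distance figures. Assuming the confirmation agrees, it will say that the packs and slicer carry the same strain and that none of the sampled ingredient isolates matches it. It cannot say how the strain first entered the building, since we have only these ingredient samples. The practical advice is to dismantle, clean and reswab the slicer.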